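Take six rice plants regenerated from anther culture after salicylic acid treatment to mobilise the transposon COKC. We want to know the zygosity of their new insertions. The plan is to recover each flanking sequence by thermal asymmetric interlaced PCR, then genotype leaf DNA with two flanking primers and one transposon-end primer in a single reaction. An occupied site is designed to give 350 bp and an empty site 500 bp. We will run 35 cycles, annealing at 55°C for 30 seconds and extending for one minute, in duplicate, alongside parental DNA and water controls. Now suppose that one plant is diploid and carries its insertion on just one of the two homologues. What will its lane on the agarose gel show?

I'll start in the leaf, where each nucleus has one occupied and one empty copy of the site. Extraction has no reason to favour either, so they enter the tube in equal numbers. Anther culture often gives homozygous doubled haploids, but an insertion arising after doubling can be heterozygous, as supposed here. Later excision could convert some occupied copies to empty ones, though it would have to affect most of the leaf to erase the insertion signal.

In the reaction, the empty homologue gives 500 bp between the flanking primers, and the occupied one gives 350 bp between the transposon primer and its facing flank. The flanking pair could also copy across the whole element, but that longer product competes poorly and would be faint or absent. The transposon primer will bind other COKC copies too, but without a nearby opposing primer these yield only linear extension products and consume little of it.

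Could one allele's product suppress the other? They share a primer, and the shorter one may amplify a little better. To hide a band, I would need a final imbalance of roughly tenfold to twentyfold or more, which means a sustained disadvantage of roughly 10% per cycle. A bad primer could do that, but these targets start equal, are close in size and are both easily completed in one minute. Uneven brightness is much likelier than dropout. In late cycles, some strands may pair through their shared flanking sequence and migrate slowly, but that should divert only a minority. On the gel, the longer product binds more dye per molecule, partly offsetting any advantage of the shorter one.

I therefore expect two bands, at 350 and 500 bp, not necessarily equally bright and readily resolved on 1.5–2% agarose. Parental DNA should give only 500 bp and water neither band, whereas a homozygous insertion would give 350 bp without the 500 bp band.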